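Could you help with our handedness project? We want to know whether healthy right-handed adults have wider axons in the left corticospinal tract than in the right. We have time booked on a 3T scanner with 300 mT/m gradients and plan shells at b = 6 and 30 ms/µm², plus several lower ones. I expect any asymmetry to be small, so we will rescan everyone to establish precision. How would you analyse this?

Build the analysis around two radii per side. In healthy corticospinal tracts, the spherical-mean estimate typically sits some 10% above the spherical-variance estimate, while each repeats to about 5%. Your rescans would never reveal that discrepancy, which could exceed your asymmetry.

Use 120 and 240 directions for your high shells, with Δ/δ = 30/15 ms. Fit order-six harmonics with Rician noise, and pool the zeroth- and second-order norms within matching left and right segments, away from crossings. Take parallel diffusivity from b ≤ 6, calculate both closed-form radii with D₀ = 2.5 µm²/ms, and compare them through paired tests and Lin's concordance.

Resist keeping only the variance result. Simulations show that it discards soma signal but still rises, as the mean result does, with astrocytes and oligodendrocytes.

Revisit your acquisition or fit if it misses the radius of realistically noisy synthetic cylinders, or if a parallel diffusivity between 2.0 and 2.6 µm²/ms reconciles the estimates. If they stay apart, publish both left–right contrasts as differences in effective MR radius, without crediting any cell type.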